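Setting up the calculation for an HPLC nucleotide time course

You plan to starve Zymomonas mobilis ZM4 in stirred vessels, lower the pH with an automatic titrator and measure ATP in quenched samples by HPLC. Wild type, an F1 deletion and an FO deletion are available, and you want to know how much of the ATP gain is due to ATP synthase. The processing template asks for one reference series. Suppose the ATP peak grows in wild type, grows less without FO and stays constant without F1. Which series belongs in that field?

Leave the field empty by default, and add a glucose run for every strain.

The constant series is tempting, but subtracting it assumes that cells without F1 can still make ATP normally by other routes. In starved ZM4, this mutant shows no rise after acid and also only a weak fold rise after glucose, although glycolysis needs no synthase. Measuring by HPLC does nothing to remove that concern, because it lies in the cells.

Switching to the FO deletion could misstate the synthase's share too. That strain has a fold rise after glucose comparable to wild type and clearly gains ATP after acid, but the cause of its acid response is unknown.

Proceed as follows.

1. Grow all three strains under the same aerobic conditions, since both deletions need oxygen to grow.
2. Starve each for three hours at 30 °C in 100 mM potassium phosphate, pH 6.9, with 2 mM magnesium sulfate.
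3. Measure the biomass, divide each suspension between two vessels and quench a starting sample from each.
4. Deliver acid to one vessel and 5 mM glucose to the other. Sample and extract all strains on the same schedule.
5. Convert peak areas to ATP with standards and divide by biomass. Turn off any scaling to the first time point, because a high starting level can make an ordinary gain look like a weak fold rise.
6. Compare each mutant's glucose run with the wild type's, looking at both the gain and the level reached. A smaller gain ending at a lower level flags an impaired blank. A normal response does not qualify a strain for subtraction.
7. Plot the three acid series separately, with the glucose series beside them.

If the acid-induced rise is missing without F1, report it as consistent with synthase activity, and export the results without a calculated synthase share.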